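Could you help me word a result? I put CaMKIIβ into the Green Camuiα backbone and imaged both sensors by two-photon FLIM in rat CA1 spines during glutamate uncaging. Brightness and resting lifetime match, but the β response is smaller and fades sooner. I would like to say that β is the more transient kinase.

That sentence could credit β with a defect caused by its tags. Double tagging preserves α holoenzymes but appears to disrupt β assembly, at least in cell-line lysate. Sustained activity requires phosphorylation between neighbouring subunits, so poor assembly could both shrink and shorten your response.

Run HEK293 lysates of each sensor through Superose 6 with fluorescence detection, alongside singly tagged references of each isoform. Excess late peaks indicate smaller species. If they appear, change linkers or tag positions, then repeat sizing and imaging. Meanwhile, report a sensor difference, with assembly as a possible cause.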